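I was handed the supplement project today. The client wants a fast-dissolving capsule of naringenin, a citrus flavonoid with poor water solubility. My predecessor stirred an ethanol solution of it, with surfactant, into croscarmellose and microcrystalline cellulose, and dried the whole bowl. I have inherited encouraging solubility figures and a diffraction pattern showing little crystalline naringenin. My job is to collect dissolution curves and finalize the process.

What catches my eye is that the cellulose was in the bowl while the ethanol evaporated. I can't call that a mistake yet. Relative to dry blending, it can speed things up, as with cannabidiol on plenty of cellulose plus silica, or slow them down, as with ezetimibe. My inherited data won't tell me which, because good solubility and low crystallinity don't promise speed.

I'll start by kneading the solution into just the croscarmellose, about 2.5 times the naringenin weight. It gets a day at 40 °C and sieving to 0.3–0.85 mm, and then I'll fold in dry cellulose until it flows. I could reach for more surfactant instead, but that does little for ezetimibe dried with cellulose, while reordering can give something like a twofold early gain.

Still, one compound is thin support, and labs don't all see the same thing. I need a dry blend too, plus a batch made my predecessor's way with exactly my composition and sieve cut. I'll compare all three at ten minutes before signing anything.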